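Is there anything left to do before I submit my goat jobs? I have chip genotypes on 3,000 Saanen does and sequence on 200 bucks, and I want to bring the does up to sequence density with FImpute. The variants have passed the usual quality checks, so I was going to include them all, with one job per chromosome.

**Best answer:** First count chip markers and sequence variants in each 1-Mb bin. Look for bins well below the chromosome median for markers, particularly those far above it for variants. Haplotypes are hard to distinguish there, and one such stretch can crash FImpute for the whole chromosome despite clean calls.

Odd density doesn't guarantee trouble, so try the run. If it crashes, cut the most extreme stretch from bucks, does and map, reindex, and resubmit, reporting that interval as untested. Keep the other suspect bins labelled, because their genotypes can be poor even when the job succeeds.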